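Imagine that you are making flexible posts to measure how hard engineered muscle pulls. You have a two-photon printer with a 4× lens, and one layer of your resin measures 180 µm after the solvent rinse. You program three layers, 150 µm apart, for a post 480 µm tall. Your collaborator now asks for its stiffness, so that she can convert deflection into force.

Before you cube that length, ask whether the post will survive rinsing. Geometric overlap can still leave it stunted, bent or gone. The workable step may be around a fifth of what one layer suggests, although you must check your own resin. So print full-height blocks with steps from 10 to 150 µm, rinse them, and look from the side. Keep the largest step that consistently holds shape and height. Don't expect more power or a slower beam to substitute. Recover time by scanning faster, and calculate stiffness from the finished posts' dimensions.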